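This method is for preparing alkyl-grafted silica to make surfactant-free bijels with sub-micrometer pores by solvent transfer. After grafting with acetic acid, three water washes leave the dispersion near pH 3, and transferring it straight into 2-propanol gives coarse, uneven fibers. With 13% dodecyl grafting, expect pores up to around 10 µm, roughly ten times larger than after adjustment to pH 8. This holds for 20–30 nm silica in a precursor of diethyl phthalate, aqueous glycerol and 2-propanol extruded into toluene.

The refinement probably comes from greater negative surface charge that carries over into the alcohol, although added sodium ions, acid neutralization or the breakup of aggregates could also be responsible. Contact angles on dried films change little with pH, so do not use them to decide whether the adjustment matters.

Calculate moles of silane as target fraction × silica mass × specific area × silanol density / Avogadro's number. At 140 m²/g and 4 silanols/nm², 13% requires 0.12 mmol/g. One way to graft is in ethanol, water and acetic acid at 70 °C.

Wash three times with water, then add 0.1 M NaOH to reach pH 8 for 13% dodecyl grafting or pH 7 for 17%. Avoid overshooting, since silica dissolves above pH 10. Centrifuge and redisperse in 2-propanol twice, finishing at 30–40 wt% solids. One workable precursor contains 16 wt% particles in liquids near the critical composition, which is 43.4% 2-propanol, 20.8% diethyl phthalate and 35.9% aqueous glycerol (30 wt%) by volume.

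Choose pH and grafting together. At pH 7, 13% grafting still leaves central pores of several micrometers, 7% gives macrovoids and 20% gives coarse structures. Even the two recommended pairings leave aligned water cavities within the fine network.

Measure pores from fiber center to edge by confocal microscopy, since a fine rim can hide a coarse core. For imaging only, replace toluene with hexane containing 5 vol% pentanol and saturated with cetyltrimethylammonium bromide and Nile Red, as plain hexane can disintegrate the fibers.

With other silicas, chain lengths, catalysts or liquids, measure the washed pH and make the inexpensive adjustment anyway if it is acidic. Before committing a large batch of such a system, or changing a surfactant-assisted or thermally quenched recipe, compare fibers from as-washed, pH 7 and pH 8 portions.

Skip the NaOH if the washed dispersion already reaches the target pH or if coarse, graded pores are acceptable. Otherwise, default to 13% dodecyl grafting and set pH 8 in water before the transfer.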